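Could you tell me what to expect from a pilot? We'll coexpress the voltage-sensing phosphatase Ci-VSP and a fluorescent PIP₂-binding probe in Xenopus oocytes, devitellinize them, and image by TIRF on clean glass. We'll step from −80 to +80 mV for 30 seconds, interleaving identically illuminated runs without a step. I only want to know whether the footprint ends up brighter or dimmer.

Bleaching could imitate a response, but your unstepped runs will account for that.

You are also watching membrane pressed against an insulator. Current reaches such a surface through a thin, resistive film of saline, so its voltage arrives late. Under an oocyte the delay can be ten milliseconds or more, which slows optical responses and truncates short pulses. People measuring fast kinetics therefore lift the membrane on a hydrated cushion of polyethylenimine.

Your patch may well lag too, but it will charge in a tiny fraction of 30 seconds, and a late start can't reverse the direction of the change. Use clean glass as planned. Expect the footprint to dim relative to the unstepped runs, as the phosphatase consumes PIP₂ and the probe leaves the membrane.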